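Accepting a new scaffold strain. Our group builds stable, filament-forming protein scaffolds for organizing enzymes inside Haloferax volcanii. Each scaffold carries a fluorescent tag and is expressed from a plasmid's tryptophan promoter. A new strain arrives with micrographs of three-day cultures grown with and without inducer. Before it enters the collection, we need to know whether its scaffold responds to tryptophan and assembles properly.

A quick tally of cells containing puncta could reject a responsive strain as always on, or accept clumped protein as good assembly.

1. Preculture without tryptophan in a strain carrying trpA, because an auxotroph's supplement would itself induce expression.
2. Photograph both conditions and plasmid-free cells at one unsaturated exposure, because brightness may differ about tenfold.
3. Record the number, size and intensity of puncta in each cell. Stationary leakage can produce positive cells as often as induction does, but gives multiple weak puncta instead of a single intense mass.
4. Dilute into matching fresh medium and inspect at 0, 6, 12 and 18 hours. This is the deciding check, since puncta from leakage should disperse within about 12 hours.
5. Cut the dose or duration if intense masses remain. They are likely aggregates, which even a steady 0.25 mM can produce.
6. Judge assembly in regrown cells induced at dilution, because they have had less time to accumulate protein.

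These guide values derive from a single fusion, with aggregation unconfirmed biochemically. Establish the ratio and clearing time for each scaffold.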